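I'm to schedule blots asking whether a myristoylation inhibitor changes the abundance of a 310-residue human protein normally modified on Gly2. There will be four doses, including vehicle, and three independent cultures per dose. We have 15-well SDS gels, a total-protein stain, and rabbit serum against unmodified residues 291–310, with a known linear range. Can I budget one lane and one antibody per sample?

The treatment changes my target's form while a single probe reports its amount. If recognition depends on form, those two things become confused. That happens with bridges between fetal mouse germ cells, which seem to multiply as they merely acquire the marker TEX14. Here, a serum against a bare N-terminal peptide could miss the myristoylated protein, making the inhibitor appear to increase abundance.

But that would need an epitope near the fatty acid. Ours lies in the last twenty residues, nearly 300 away on a denatured chain, so it should be equally available in both forms.

One antibody will do, then. Twelve samples and a ladder fit on one gel. I'll load within the linear range, normalise to total protein, and treat the cultures as my replicates.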